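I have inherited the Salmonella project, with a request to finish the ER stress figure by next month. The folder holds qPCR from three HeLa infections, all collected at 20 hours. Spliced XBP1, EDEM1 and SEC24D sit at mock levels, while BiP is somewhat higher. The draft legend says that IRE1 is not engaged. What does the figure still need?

I should blot phospho-IRE1 from 1 hour onward before keeping that legend. My three negatives are really one, because EDEM1 and SEC24D depend on spliced XBP1. That in turn needs the ligase RTCB, which can fall during infection even as IRE1 signals to JNK. BiP is too late and too nonspecific to help me.

I'll collect RNA and protein at 1, 4, 8 and 20 hours, with phosphatase inhibitors in the lysis buffer. At each time I'll divide the Ser724 signal by total IRE1, then divide by the same ratio in mock. Replicate scatter will set my threshold, and knockdown will confirm the band. I'll also follow RTCB, splicing and phospho/total JNK, using two IRE1 siRNAs because JNK has other activators.

If phosphorylation reproducibly rises, I'll write "IRE1 active, splicing not induced," without claiming RNA cleavage. Only if both stay flat with working controls will I write "no detectable activation."

Not every lab sees this split, so I'll let my own blots decide, and challenge infected wells with tunicamycin if the readouts disagree.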